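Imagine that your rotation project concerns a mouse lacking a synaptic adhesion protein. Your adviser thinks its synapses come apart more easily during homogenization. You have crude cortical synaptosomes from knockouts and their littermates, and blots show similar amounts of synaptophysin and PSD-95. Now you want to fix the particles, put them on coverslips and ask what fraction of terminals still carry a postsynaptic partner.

Which fixative would you reach for? Most of you will say formaldehyde. But it joins suspended synaptosomes together, even at 1% for ten cold minutes with glycine afterward. A terminal that lost its partner can acquire a stranger, hiding the very defect you're seeking. Can you filter that out? No, because the false pair is the size of a real synapse.

Reach for EGS, ethylene glycol bis(succinimidyl succinate). It bonds stably to amines, and glycine permanently disables what remains. Dilute fresh DMSO stock to 2 mM in your PBS suspension, keeping Tris out. Wait ten minutes, then quench for thirty at 4°C in 50 mM glycine, pH 7.0. Put the suspension on aminosilane-coated glass for an hour. Synaptosomes are negative and the coating is positive, so you needn't centrifuge or crosslink them down.

The improvement has only been judged qualitatively, so inspect an unfixed sample alongside. Yet both could contain aggregates, which build up with pelleting and delays. Minimize those, and before believing any pairing, look for particles sharing the normally separate markers VGLUT1 and VGAT.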